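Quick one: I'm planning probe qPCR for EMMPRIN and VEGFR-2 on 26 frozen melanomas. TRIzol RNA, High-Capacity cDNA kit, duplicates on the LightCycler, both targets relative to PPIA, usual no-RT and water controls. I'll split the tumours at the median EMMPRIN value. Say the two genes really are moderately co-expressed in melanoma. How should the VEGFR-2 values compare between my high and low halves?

The expected separation follows from the strength of the correlation. Taking moderate co-expression as roughly 0.5 on the log scale, a median split gives two groups of 13 whose mean EMMPRIN values lie about 1.6 standard deviations apart. Their VEGFR-2 means should then differ by about 0.8 standard deviations. If VEGFR-2 varies between tumours with a standard deviation of roughly 1 to 1.5 cycles, that amounts to about one cycle, or twofold.

One concern is the shared denominator, since a tumour with unusually low PPIA will appear high for both targets. Variation caused by RNA input cancels as intended, so only PPIA's independent variation matters. If that is roughly half a cycle, against 1 to 1.5 cycles for each target, it would produce a correlation of only about 0.1 to 0.2 between unrelated genes. PPIA would have to vary about as much as the targets to create a moderate correlation alone, which is unlikely for this abundant housekeeping transcript. Here it would slightly enlarge a real difference in the same direction.

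Melanin is another consideration, because it can carry through TRIzol extraction and inhibit reverse transcription or PCR. Normalisation removes much of the shared inhibition, and erasing the trend would require large, assay-specific effects in many tumours. Visibly brown preparations or those with late PPIA values merit a dilution check, but there is no reason to expect them to dominate.

The EMMPRIN-high half should therefore show higher VEGFR-2, by roughly 1.5- to 2.5-fold, with substantial overlap between individual tumours. With 13 per group, a real difference of that size would reach conventional significance only about half the time, so the correlation across all 26 ΔCt values is worth reporting alongside the split.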